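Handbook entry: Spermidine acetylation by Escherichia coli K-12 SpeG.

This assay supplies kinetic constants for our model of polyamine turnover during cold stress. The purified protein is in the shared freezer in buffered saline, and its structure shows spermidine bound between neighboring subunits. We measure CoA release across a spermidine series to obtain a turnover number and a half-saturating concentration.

Spermidine between the subunits marks an allosteric site, so enzyme diluted without it may start out sluggish. SpeG efficiency can be understated roughly a thousandfold this way.

1. Include spermidine in every dilution, using 0.4 mM in the 40× working stock, to favor the primed state.
2. Pre-incubate at each test concentration, counting 10 µM final carryover. Lengthen the wait until rates settle, since the required time is unknown.
3. Initiate with acetyl-CoA so that priming precedes catalysis.
4. Run matched wells with plain-buffer enzyme added last, because each homolog's response needs checking.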